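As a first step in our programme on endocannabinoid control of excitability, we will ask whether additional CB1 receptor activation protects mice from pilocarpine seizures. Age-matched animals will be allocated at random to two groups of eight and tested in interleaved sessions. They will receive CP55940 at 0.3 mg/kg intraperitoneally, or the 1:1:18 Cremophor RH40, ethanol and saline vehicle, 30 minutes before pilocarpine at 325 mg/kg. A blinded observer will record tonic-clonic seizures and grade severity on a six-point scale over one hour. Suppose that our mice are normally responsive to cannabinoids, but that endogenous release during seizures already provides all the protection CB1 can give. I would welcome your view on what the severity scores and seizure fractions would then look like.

A null result would mislead if the agonist barely reached its receptors. CP55940 at 0.3 mg/kg is about 0.8 µmol/kg, against a CB1 affinity of roughly 1 nM. Even if only around 1% of that nominal concentration were free in brain, it would give several nanomolar, enough for appreciable activation by a high-efficacy agonist. The dose is also in the range that produces analgesia and hypothermia in mice. Effects develop within about 30 minutes and last on the order of hours, covering observation from 30 to 90 minutes after injection. Inadequate exposure is therefore unlikely in normally responsive animals.

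Motor suppression could lower the mildest behavioural grades, but it is unlikely at this dose to conceal tonic-clonic convulsions. Pilocarpine at 325 mg/kg should also produce enough seizure activity to leave room for improvement.

If endogenous release already saturates CB1-mediated protection, the agonist will activate receptors without adding benefit. Both groups should show similar, overlapping severity scores, probably with substantial seizures, and similar tonic-clonic fractions, with chance differences of one or two mice out of eight. That would indicate no detectable additional protection, while testing the endogenous contribution itself would require a CB1 antagonist.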